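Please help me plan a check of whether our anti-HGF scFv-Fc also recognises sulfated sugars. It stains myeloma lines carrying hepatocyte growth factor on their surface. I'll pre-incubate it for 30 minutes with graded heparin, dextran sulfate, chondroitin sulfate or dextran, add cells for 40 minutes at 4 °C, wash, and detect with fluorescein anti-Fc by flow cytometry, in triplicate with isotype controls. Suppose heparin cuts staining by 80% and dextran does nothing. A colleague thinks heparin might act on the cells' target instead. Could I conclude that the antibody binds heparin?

Let's draw what holds the fluorescence on the cell. Anti-Fc binds the scFv-Fc, which binds HGF, and on myeloma cells much of that HGF is held by heparan sulfate, chiefly on syndecan-1. Breaking any link lowers staining. HGF is itself a strong heparin-binding protein, and our pre-incubation mixture carries free heparin straight onto the cells.

Now we can compare rough amounts. Heparin at 10 µg/mL is about 0.7 µM in chains, against perhaps 10–100 nM antibody, so most remains free even if the antibody binds it. With 100,000 cells in 100 µL, each carrying 10,000–100,000 HGF molecules, we have only about 0.02–0.2 nM HGF. Heparin exceeds that by thousands of times and is well above HGF's roughly nanomolar dissociation constant for it. It can capture HGF as it leaves the surface, and the wash then removes it.

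Would the cold or the 30-minute head start protect us? Cold suppresses internalisation, but it does not stop electrostatic exchange, which can occur within minutes, comfortably inside our 40. The head start does not use up the heparin. Stripping HGF could therefore readily account for the whole 80% loss.

The other sugars do not settle this. Neutral dextran should fail under either explanation, while dextran sulfate should compete strongly and chondroitin sulfate more weakly, whether the binding partner is HGF or the antibody.

So we could not conclude that the antibody binds heparin, and your colleague's explanation is the likelier one. We should treat cells with heparin alone, wash thoroughly and then stain. Persistent loss, with HGF appearing in the supernatant, would demonstrate stripping, although it would not exclude additional sugar recognition. To test that, we should measure purified scFv-Fc binding to immobilised heparin by ELISA or SPR without HGF, using an irrelevant scFv-Fc as a control and the soluble sugars as competitors. We should also check that no HGF co-purified with the antibody, since it could bridge the two.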